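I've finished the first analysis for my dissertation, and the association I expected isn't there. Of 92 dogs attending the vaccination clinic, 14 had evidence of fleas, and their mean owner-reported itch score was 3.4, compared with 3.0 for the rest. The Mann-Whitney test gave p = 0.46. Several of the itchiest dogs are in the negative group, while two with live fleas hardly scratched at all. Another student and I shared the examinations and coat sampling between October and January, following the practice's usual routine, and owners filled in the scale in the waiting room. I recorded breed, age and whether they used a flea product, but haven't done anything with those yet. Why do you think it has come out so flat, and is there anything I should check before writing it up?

My best bet is that your negative group includes dogs with fleas, on top of a relationship that is weak anyway. Itch depends more on allergy than on flea numbers, so allergic dogs can scratch hard and groom away the evidence while tolerant carriers barely react. Other causes of itch add noise, and 14 positives would only reliably reveal a large difference.

I would check these before writing up:

- Find out exactly what the usual routine involved. Looking through the coat or examining brushings only dry or in oil can miss light infestations. Wet paper tends to catch more traces, because specks spread into red-brown halos. If possible, test stored dry samples or five-minute flea combings from some new dogs. Put half the debris on white blotting paper with three drops of water and read after ten minutes' drying. Examine the rest microscopically in oil and count either positive. Keep out bloody crusts, which could make itchy dogs falsely positive.
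- Compare positive rates between examiners and across months, as a marked gap could reflect technique or season.
- Tabulate flea product use against both flea status and itch, because owners of itchy dogs may treat more. Check those itchy negatives' records for atopy and anti-itch medication too.

Keep the Mann-Whitney test as your main result, adding medians, a dot plot and an effect size with its confidence interval. Label any regression of itch on flea status, product use and age as exploratory. Call the groups "fleas detected" and "not detected", and conclude that you found no clear association, although one can't be excluded.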